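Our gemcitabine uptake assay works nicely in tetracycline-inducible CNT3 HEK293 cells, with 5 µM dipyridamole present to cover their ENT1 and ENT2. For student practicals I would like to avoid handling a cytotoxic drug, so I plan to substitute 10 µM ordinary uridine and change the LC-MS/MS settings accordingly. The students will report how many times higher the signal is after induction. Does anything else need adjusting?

Your new substrate is something the cells already contain, and the mass spectrometer cannot tell their uridine from yours. That puts the dipyridamole in question. Gemcitabine has essentially no blank, so blocking both ENTs can improve its ratio. With uridine, the same block can lift the control proportionally more than the induced signal, and you may lose about half the fold change. Trapped endogenous uridine is a plausible but unproven cause.

Draft the practical with 50 nM nitrobenzylthioinosine (NBMPR), which blocks ENT1 and tends to leave controls low. Since this advice rests on one cell system, rehearse it before term. Expose induced and uninduced cultures to uridine for 10 minutes with NBMPR, with 5 µM dipyridamole, and with neither. Include substrate-free dishes for all three, as an inhibitor that raises these points to retention.

Calculate protein-normalised induced/uninduced ratios without subtracting the blanks, which would leave a tiny, noisy denominator. Teach with whichever ratio is widest, even if another condition gives taller peaks. Keep dipyridamole for your gemcitabine work.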